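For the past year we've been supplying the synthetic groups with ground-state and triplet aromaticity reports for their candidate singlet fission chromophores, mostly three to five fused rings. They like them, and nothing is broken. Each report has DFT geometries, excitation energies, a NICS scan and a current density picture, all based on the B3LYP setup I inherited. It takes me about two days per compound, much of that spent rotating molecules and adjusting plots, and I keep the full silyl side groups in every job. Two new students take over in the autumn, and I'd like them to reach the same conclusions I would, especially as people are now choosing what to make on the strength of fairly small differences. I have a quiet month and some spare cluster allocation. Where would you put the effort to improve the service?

I'd put the effort into finding out how small a difference you can trust, since that now decides what gets made. Then I'd automate the routine so that the students inherit your judgement along with the scripts.

Spend the first two weeks on ten to fifteen relevant compounds with measured singlet and triplet energies, including some that fail at fission. Compare your setup with M06-2X and a tuned range-separated functional, using def2-TZVP and the Tamm-Dancoff approximation. Full TD-B3LYP can put triplets too low and also underestimates acene singlets, so a good E(S1) minus 2E(T1) may reflect cancelling errors. Keep vertical and adiabatic values separate, and check wavefunction stability. Where experiments are missing or diradical character is substantial, use the spare allocation for a few NEVPT2 checks. If B3LYP ranks them as well as the others, keep it for energies.

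Check the triplet NICS separately. UB3LYP overstates antiaromaticity in small acenes even with S² near 2, so a NICS(1)zz near +10 ppm may belong to a nonaromatic ring. Add UHF at the same geometry and basis, since it usually errs the other way. Accept labels on which they agree, and report modest values straddling zero as probably nonaromatic. For a three-ring core, full π-space CASSCF NICS in Dalton is an affordable reference. The bias may shrink in larger cores, so don't subtract a fixed correction.

Turn the scatter into a reporting rule. Until you have it, I'd call differences below about 0.1 to 0.2 eV in the fission balance a tie, and likewise any NICS ordering that changes with functional. Let energies drive the recommendation and aromaticity explain it, with a reminder that packing also governs fission. Rerun any close calls currently being synthesized first.

In week three, script the alignment to the core plane, probe placement, error checks and plotting with fixed scales. That should cut your hands-on time to an hour or two. Also try replacing the bulky silyl groups with trimethylsilyl or SiH3 on three compounds, retaining any alkynes because they shift the energies. Adopt that if the changes are within about 0.05 eV, but keep the full groups where they twist the core or packing matters.

Use the last week for a short decision guide and three worked examples, including an awkward one. Have a colleague produce a report from those alone, and write a rule wherever their conclusion differs from yours. The same examples can be the students' first exercise.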